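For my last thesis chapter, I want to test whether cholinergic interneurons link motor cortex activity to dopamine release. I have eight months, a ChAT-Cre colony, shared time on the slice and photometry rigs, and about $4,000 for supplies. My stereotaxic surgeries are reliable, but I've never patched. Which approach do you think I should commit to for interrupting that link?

I'd commit to optogenetically silencing the interneurons in slices while stimulating motor cortex terminals and measuring dopamine. It builds on your surgeries and needs no patching, and slices remove the indirect route through midbrain cell bodies.

Inject ChrimsonR into motor cortex and Cre-dependent, soma-targeted GtACR2 into dorsolateral striatum, and use voltammetry if your rig has it. The catch is that blue light also excites ChrimsonR, so keep it dim and include slices without GtACR2. If your readout has to be GRAB-DA, use Cre-dependent tetanus toxin light chain instead, since imaging light would activate GtACR2. Put control virus in the opposite hemisphere.

- In months one and two, inject a pilot group and allow four to six weeks for expression. Meanwhile, learn the recording with electrically evoked release.
- In month three, evoke release with 5 ms red pulses, two to three minutes apart, and apply 1 µM DHβE. Losing the response establishes nicotinic dependence and gives you a result early.
- In months four to six, run the silencing experiment with six to eight mice per group, counting mice as your sample size. Check that local electrical stimulation still releases dopamine.
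- Keep the last two months for ChAT staining and writing.

Budget roughly $1,800 for viruses, $1,200 for drugs, electrodes and histology, and $1,000 in reserve, assuming housing is covered. Set up breeders and book the rig now, as those are your likeliest delays.

If optical crosstalk spoils the pilot, switch to tetanus toxin, which blocks release strongly but allows time for compensation. hM4Di is reversible and needs no extra light, though strong cortical input may override it, making a negative result hard to interpret.

Cortically driven, nicotinic-dependent dopamine release is well established in slices, so ask your committee now how much novelty they expect. If they need an in vivo result, use the tetanus toxin design with GRAB-DA photometry, accepting that midbrain pathways may preserve some of the response. If you also test nicotinic dependence in vivo, implant an optofluid cannula and infuse mecamylamine at the recording site. Systemic dosing, even at 10 mg/kg, can leave dopamine evoked from cortical terminals intact, perhaps because strong optogenetic drive overcomes a partial block. That applies to frontal inputs to dorsomedial striatum and is less certain for your pathway, so pilot the infusion against saline first.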